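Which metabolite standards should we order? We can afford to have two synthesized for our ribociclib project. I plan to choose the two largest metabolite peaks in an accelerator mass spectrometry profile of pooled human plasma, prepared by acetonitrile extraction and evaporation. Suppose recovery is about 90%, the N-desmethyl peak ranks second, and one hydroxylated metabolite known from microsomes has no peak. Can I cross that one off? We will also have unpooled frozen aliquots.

First try LC-MS on freshly thawed aliquots. An unstable hydroxylated ribociclib metabolite can circulate yet leave no radiopeak at 90% recovery, most likely through processing loss. Recovery only counts label.

Also split microsome-spiked plasma between one cold precipitation without evaporation and your full preparation, comparing replicate metabolite-to-parent ratios on one LC-MS. Use the short version for your aliquots if it preserves the compound.

I'd abandon the loss explanation if both preparations retained it equally. I'd distrust the N-desmethyl ranking if that peak rose as the other fell. Hold the order until you have checked.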